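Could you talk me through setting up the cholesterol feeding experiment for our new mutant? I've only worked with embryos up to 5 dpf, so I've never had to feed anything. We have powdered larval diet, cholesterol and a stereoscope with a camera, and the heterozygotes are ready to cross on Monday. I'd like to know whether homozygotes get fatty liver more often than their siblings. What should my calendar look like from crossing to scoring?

Assuming these are zebrafish, I'd feed from 5 to 13 dpf, fast for two days, score at 15 dpf and genotype afterwards. Check that your animal approval covers the feeding and fast.

1. On Monday, set up heterozygote pairs. Collect eggs on Tuesday (0 dpf) and raise them at 28.5 °C. About 240 larvae gives 30 homozygotes per diet before losses, enough to detect a large difference.

2. That week, make 4% diet. In a fume hood, dissolve 0.4 g cholesterol in diethyl ether, stir in 9.6 g food, dry overnight and crush. Treat control food with ether alone, and freeze both in aliquots.

3. On Sunday (5 dpf), divide the larvae among four tanks per diet, about 30 each, in a litre or two of system water, static or on a slow drip.

4. Feed two or three times daily, including weekends, starting around 2 to 3 mg per tank and reducing it if food accumulates. Remove debris, count deaths and replace about half of any static water daily. Check for food in the gut at 7 dpf, since larvae that never start eating die around 10 to 12 dpf.

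5. On Monday (13 dpf), give a last morning feed, then move all groups to clean medium without food for a full 48 hours. This empties the gut, and cholesterol-fed livers darken more consistently by the second day, so scoring sooner can miss responders.

6. On Wednesday (15 dpf), anaesthetise with tricaine and photograph each larva left side up under fixed transmitted light. Fatty livers look dark and opaque. Record body length, then put each euthanised larva in a numbered well for genotyping.

7. Score the photographs blind, then compare homozygotes with siblings within each diet. Check that siblings on control food stay clear, since prolonged fasting can itself cause fatty liver. Repeat with two more clutches, confirming a subset with Oil Red O.

If nearly all cholesterol-fed siblings are positive, as they may well be after this fast, shorten the feeding or lower the dose so an increase can show. Before starting, ask your facility staff to demonstrate a larval feed, because overfeeding is the easiest mistake to make.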